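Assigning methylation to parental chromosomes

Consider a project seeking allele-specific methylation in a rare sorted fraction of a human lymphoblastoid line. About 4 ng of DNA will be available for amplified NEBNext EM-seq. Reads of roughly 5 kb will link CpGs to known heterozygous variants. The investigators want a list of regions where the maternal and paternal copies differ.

An allelic comparison requires enough independent molecules spanning both a variant and the CpGs of interest. Deeper sequencing cannot recover molecules missing from the library, so planning begins at the bench.

For limited amounts of long DNA, conventional denaturation in 20% formamide at 85 °C produces less library than about 67% at 80 °C. The latter preparation also shows fewer duplicates and covers more CpGs, though those differences may not stem wholly from denaturation.

Finish the post-TET2 bead cleanup by eluting into 6.6 µL of elution buffer. Combine this with 13.4 µL of formamide, keep it at 80 °C for 10 minutes and cool it on ice without delay. Add the APOBEC reagents to the unpurified mixture for a total of 100 µL. Deamination proceeds in the remaining formamide, about 13%, and methylation estimates agree well with those from short reads.

After amplification and sequencing, remove duplicates and assign reads using variants that cytosine conversion cannot confuse. Test for allelic differences wherever both haplotypes have adequate independent coverage.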